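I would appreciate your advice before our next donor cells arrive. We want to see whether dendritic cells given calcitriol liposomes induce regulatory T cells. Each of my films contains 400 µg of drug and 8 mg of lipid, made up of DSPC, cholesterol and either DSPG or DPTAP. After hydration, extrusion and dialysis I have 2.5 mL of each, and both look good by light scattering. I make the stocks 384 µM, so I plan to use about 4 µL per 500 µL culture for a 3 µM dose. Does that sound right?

Your numbers arise from two sources, neither of which measures the drug in the finished vesicles. The 384 µM comes from what entered the flask, and light scattering describes particles that look alike whether full or nearly empty. Meanwhile, calcitriol that fails to enter the bilayer can be lost in the extruder or the dialysis buffer. With DSPC and cholesterol, expect only about 2% to remain at either charge. Your planned addition would give something like 0.06 µM.

Here is what I would do.

First, remake both formulations with unsaturated DOPC, provided you do not require stiff membranes. This matters more than anything else, as it should lift retention to around 60% while leaving size and zeta potential much as they are.

Next, forecast each stock using µM = 2.4 × µg of input × fraction retained / final mL. Your existing preparations come to about 8 µM, and the new ones to about 230 µM.

Then check what 3 µM demands of each culture. With DSPC, nearly 200 µL of the 500 µL would be stock, and lipid would exceed 1 mg/mL. With DOPC, you need about 6.5 µL. I would keep that target, because FoxP3 induction may need around 2.5 µM.

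During preparation, set aside some suspension before extrusion and after dialysis, and assay both for calcitriol and lipid by reversed-phase chromatography. Calculate percent loading as 100 × the later drug concentration / the earlier one, adjusting for any volume change. Comparing this with lipid recovery separates a failure to load from a loss of vesicles.

Lastly, let each batch's assay set its dose. Run empty liposomes at the corresponding lipid concentration, plus free calcitriol as an activity reference.

My percentages have not been broadly replicated, and your cholesterol content or dialysis conditions may alter them, so trust your assay over my forecast. Repeat it on any stock that has been stored.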